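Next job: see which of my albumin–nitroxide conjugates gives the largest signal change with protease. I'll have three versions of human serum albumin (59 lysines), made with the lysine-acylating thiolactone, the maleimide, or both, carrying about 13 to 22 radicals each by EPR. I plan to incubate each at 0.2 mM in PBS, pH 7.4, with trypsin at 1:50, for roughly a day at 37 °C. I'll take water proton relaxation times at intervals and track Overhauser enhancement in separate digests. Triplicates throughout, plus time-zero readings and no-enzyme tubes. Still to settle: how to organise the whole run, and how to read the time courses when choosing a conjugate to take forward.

Trypsin will not cut at acylated lysines, so could the labels prevent digestion? Even if all 22 radicals sat on lysines, about 37 would remain, along with roughly two dozen arginines. That leaves ample sites for a day at 1:50, and cutting need only release smaller, more mobile fragments to change the signal. Any difference in digestion speed is part of the performance I am comparing.

I'll run all three conjugates side by side with one trypsin stock, reading at zero, 0.5, 1, 2, 4, 8 and 24 hours. Temperature, field and microwave power will stay fixed, with the Overhauser digests on the same schedule. Faster tumbling after cleavage should lengthen water relaxation times and increase the magnitude of the Overhauser enhancement.

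I'll convert times to rates, subtract the buffer contribution, and express each readout as a fold change from time zero, corrected against its no-enzyme tubes. I'll take forward the conjugate with the largest change that clearly exceeds triplicate scatter, using the faster response to break a tie.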